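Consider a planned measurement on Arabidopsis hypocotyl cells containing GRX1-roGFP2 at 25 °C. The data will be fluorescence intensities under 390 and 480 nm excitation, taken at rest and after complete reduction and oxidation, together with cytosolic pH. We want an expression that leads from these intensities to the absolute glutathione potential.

Each intensity sums light from reduced and oxidized molecules. The 390/480 ratio R therefore averages the endpoint ratios, weighted by brightness at 480 nm. If x is the oxidized fraction and k is oxidized over reduced brightness there, then

R = [xkRox + (1 − x)Rred]/[xk + 1 − x].

Rearranging gives x/(1 − x) = (R − Rred)/[k(Rox − R)].

At equilibrium, sensor and glutathione share a potential. For two electrons and two protons, in mV,

E = E°′ + 12.85 ln[x/(1 − x)] − 59.16(pH − 7).

The midpoint E°′ is additive, so its error transfers in full, and cellular endpoints cannot reveal it. Purified GRX1-roGFP2 titrates roughly 10 mV below free roGFP2. Inserting the free protein's −280 mV thus makes E about 10 mV too oxidizing, provided the shift is real in cells. Titration bias remains a possible alternative.

To obtain E°′, impose known potentials, E = −323 + 12.85 ln([oxidized DTT]/[reduced DTT]). Equilibrate free and fused proteins side by side for 2–3 hours in degassed buffer at pH 7.0, and fit each. Insert your exact construct's midpoint, and report it with the pH.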